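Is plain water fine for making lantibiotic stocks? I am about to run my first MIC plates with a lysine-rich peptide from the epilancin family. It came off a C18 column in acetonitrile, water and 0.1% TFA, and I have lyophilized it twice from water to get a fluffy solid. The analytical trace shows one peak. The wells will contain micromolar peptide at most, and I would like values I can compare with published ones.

Water is fine as the final solvent, but first lyophilize the peptide from 2 mM HCl at least three times.

Your solid is a trifluoroacetate salt, and further drying from water will not change that. Although micromolar trifluoroacetate is unlikely to bother the cells, leaving it on this kind of peptide can push the MIC up markedly. HCl turns it into volatile TFA and leaves chloride in its place.

For each round, dissolve in the acid, freeze in liquid nitrogen and dry completely overnight. Multiplying your micromoles of peptide by its number of basic groups gives the milliliters needed for two equivalents. Resist using much stronger acid, since it can damage dehydroamino acids. Budget four to five days, and quantify the final aqueous stock, because you will lose some material and the salt mass changes.

The evidence is limited to epilancin 15X, with no firm fold change, so keep an untreated portion and compare replicate MICs at matched molar concentrations. To prove removal, use fluorine NMR or ion chromatography. A correct peptide mass cannot show it.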